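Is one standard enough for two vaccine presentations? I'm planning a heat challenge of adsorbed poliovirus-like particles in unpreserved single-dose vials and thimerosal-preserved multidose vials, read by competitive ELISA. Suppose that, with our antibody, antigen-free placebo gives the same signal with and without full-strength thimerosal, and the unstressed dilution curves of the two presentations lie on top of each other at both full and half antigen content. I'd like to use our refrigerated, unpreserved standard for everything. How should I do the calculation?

Yes, one standard is enough under those conditions.

Separate references become worth trying when a preservative interferes with the assay. In competitive ELISAs of type 1 and type 3 poliovirus-like particles on aluminum phosphate, 0.005% thimerosal lowers the highest signal and changes the slope without heating. Forcing such curves into an unpreserved standard's shape could overestimate potency.

Your premises exclude that problem. Equal placebo signals show that thimerosal is not suppressing your readout, and superimposed unstressed curves show that it is not changing the measured response to the particles either. You can use the ordinary analysis.

1. Keep the standard at 4 °C, and dilute it alongside the heated samples from both presentations. Use the same antibody concentration, incubation and adjuvant removal throughout, and put the standard on every plate.

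2. Fit its optical densities to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope). Here x is the nominal antigen concentration, and EC50 is the concentration giving a signal halfway between the plateaus.

3. Fit each heated sample with the standard's top, bottom and slope held constant, leaving EC50 free.

4. Calculate percent remaining as 100 × standard EC50/sample EC50. A sample that needs twice the nominal concentration to reach the midpoint has half its native antigen left.

5. Carry unstressed full- and half-strength samples as routine controls. They should recover 80–120% of the expected amount, with a relative standard deviation of 20% at most.

Your results will be relative to the refrigerated standard, which puts both presentations on the same scale. If the multidose vials read lower after heating and the controls pass, treat that as a greater loss of native antigen in those vials. Go ahead with your single unpreserved standard for both presentations.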